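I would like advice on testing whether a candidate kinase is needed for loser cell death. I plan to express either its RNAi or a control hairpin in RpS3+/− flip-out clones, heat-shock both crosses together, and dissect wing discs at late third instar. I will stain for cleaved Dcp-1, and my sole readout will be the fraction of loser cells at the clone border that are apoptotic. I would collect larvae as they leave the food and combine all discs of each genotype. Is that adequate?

Yes. Combining larvae causes trouble when the readout is pouch coverage, because Minute clones cover less in males and an uneven sex ratio can imitate a rescue. You are measuring only border apoptosis in late third-instar RpS3+/− flip-out clones, which shows no detectable difference between the sexes. Pooling is reasonable for that measurement.

1. Fix and stain both genotypes in parallel, using the cleaved Dcp-1 antibody at 1:2500.
2. Image the entire pouch in 1 µm Z-steps with matched settings.
3. With the genotypes concealed, outline the clones and mark the loser cells within 8 µm of the border, roughly two cell diameters.
4. Divide the Dcp-1-positive loser cells in that band by all loser cells in it, giving one value per disc.
5. Compare knockdown with control, treating larvae as the replicates, and include the control hairpin in each repeat.

A reproducible drop would support a role for the kinase in border death, and your conclusion should be worded in terms of death. Collect and combine the larvae as you planned.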